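Seeing plenty of the growth factor FGF1 on beads carrying a mutant receptor, a hurried reader would declare the mutant functional. But FGF1 can stick to the beads alone, for unexplained reasons, and both pools are released together for measurement.

Lead captured by DNA-coated beads invites a similar mistake. In dilute salt, it lodges on the backbone and support whatever the sequence, exaggerating specific recognition. Neither total tells us what actually did the binding.

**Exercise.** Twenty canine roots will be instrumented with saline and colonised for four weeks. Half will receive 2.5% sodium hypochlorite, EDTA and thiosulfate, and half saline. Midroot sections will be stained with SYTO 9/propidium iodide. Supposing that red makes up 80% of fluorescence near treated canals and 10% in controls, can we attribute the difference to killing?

**Solution.** Again, a total combines the intended target with a solid capable of binding the same molecule. Dead bacteria are the target, like the receptor or designed sequence. Dentin is the bead, and any red dye on it makes disinfection look better.

Dentin exposed to hypochlorite, especially with EDTA, can stain red when no bacteria are present, fading outward from the canal. Damaged matrix probably retains dye. Thiosulfate cannot reverse the damage, and saline controls lack it, so the difference may overstate killing.

Keep the saline preparation, and add uninfected roots receiving each full treatment. Image them identically at matching depths and levels. Accept only scoring criteria that find almost no dead bacteria in them, and otherwise rely on culture.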